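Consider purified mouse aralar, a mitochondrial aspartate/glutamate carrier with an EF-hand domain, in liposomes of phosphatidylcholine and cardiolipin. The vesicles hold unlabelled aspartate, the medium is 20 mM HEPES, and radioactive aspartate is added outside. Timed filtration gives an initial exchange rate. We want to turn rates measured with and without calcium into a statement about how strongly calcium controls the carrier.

Measure both rates at about 1.5 mM free Mg²⁺, and repeat the pair with aralar lacking its EF-hand domain. The reason follows from a simple model of the counts.

Write the rate as v = N × k × F, where N is moles of incorporated carrier, k is its turnover, and F is the fraction in functioning vesicles. After dividing by N, the ratio of rates with and without calcium is

R = (k₊/k₋) × (F₊/F₋).

Only the first factor is regulation. At low salt, EGTA alone deprives cardiolipin of divalent counter-charges, and F₋ can approach zero. R then becomes enormous even when k is unchanged. Magnesium should bring F₊/F₋ near one, and the truncated carrier tests whether it has.

The procedure follows from this.

1. Remove stray calcium from buffers with 3 g/L Chelex before adding magnesium, checking by ICP-MS where possible.
2. Empty the protein's sites with 50 mM each of EGTA and EDTA for 30 minutes. Desalt into 5 mM EGTA, omitting EDTA because it binds magnesium tightly.
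3. Protect F by reconstituting in 5 mM EGTA with about 3 mM ultrapure MgCl₂, and retain magnesium during gel filtration and washing.
4. Measure v₋ in 20 mM HEPES, pH 7.4, with 5 mM EGTA. Mass balance gives total Mg = 1.5 + 5 × 1.5/(Kd + 1.5), in mM, where Kd is the apparent constant at your pH, temperature and ionic strength.
5. Measure v₊ with about 6 mM CaCl₂, giving 1 mM free, and restore the pH. Saturated EGTA binds almost no magnesium, so use about 1.5 mM total.
6. Obtain R for the truncation. If its v₋ is undetectable, increase magnesium until uptake levels off.
7. Obtain R for a folded mutant with alanines at the calcium-coordinating positions. Full activity argues against activation there by magnesium or residual calcium.

Infer regulation only when R departs from one for the wild type alone. The loss of F is inferred from one carrier's behaviour, and a leakage assay can check it.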